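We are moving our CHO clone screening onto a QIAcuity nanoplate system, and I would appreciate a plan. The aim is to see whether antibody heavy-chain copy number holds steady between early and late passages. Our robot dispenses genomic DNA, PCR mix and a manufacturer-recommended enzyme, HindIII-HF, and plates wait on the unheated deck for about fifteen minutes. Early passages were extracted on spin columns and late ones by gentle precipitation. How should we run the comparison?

The usual approach is to let the recommended enzyme work during setup and compare target-to-reference ratios, but this assumes a digestion that may hardly have begun. Joined transgene copies occupy one partition and register as one. Your gently prepared DNA is probably longer than your column DNA, so poor cutting could even imitate copy loss at late passage.

In QX200 EvaGreen Supermix, a quarter of an hour at room temperature can leave DNA largely uncut by HindIII-HF or BamHI-HF. They work at 37 °C, and ScaI-HF works without warming. The evidence covers only that formulation in one laboratory, so your mix needs its own test.

1. Verify that HindIII separates neighbouring vector copies without cutting the heavy-chain or reference amplicon.
2. In tubes, bring 5.5 U of enzyme and about 140 ng of DNA to 22 µL in your PCR mix at 1×. Use the long, precipitated DNA, where cutting is easiest to see.
3. Leave one tube on the deck for 15 minutes while another spends that time at 37 °C. Prepare an enzyme-free control and a digest in the enzyme's own buffer as well.
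4. Examine all four on agarose. Successful cutting turns the high-molecular-weight band into a smear. A single-site plasmid tested alongside gives a sharper readout, shifting from supercoiled to its slower linear band.
5. Program the condition that resembles the buffer digest, and complete it before partitioning. I would begin with 15 minutes at 37 °C. Should neither match, substitute another enzyme, or predigest and dilute the product into your reactions.
6. Run blanks through any warm step to ensure that false positives do not rise. Then require agreement with separately digested DNA from both extraction methods, because the gel cannot show that every junction was cut.

Once those checks pass, run early and late passages together and compare their ratios.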